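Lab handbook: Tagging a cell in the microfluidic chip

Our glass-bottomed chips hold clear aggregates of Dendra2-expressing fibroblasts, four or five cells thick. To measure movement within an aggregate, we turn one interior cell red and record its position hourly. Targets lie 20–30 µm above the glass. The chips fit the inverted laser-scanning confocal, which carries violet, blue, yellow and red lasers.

Most people first try dim 405 nm light, which still marks overlying and underlying cells. Use primed conversion on the existing optics.

1. Fit the NA 1.30 objective, because lower apertures thicken the converted zone.
2. Deliver 2–4 µW at 473 nm and 1–2 mW at 635 nm simultaneously, because conversion requires both.
3. Scan a central 4–5 µm circle for up to a minute at 2 µs per pixel, because speed improves confinement.
4. Inspect side views, because the expected 4–8 µm thickness comes from gels.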